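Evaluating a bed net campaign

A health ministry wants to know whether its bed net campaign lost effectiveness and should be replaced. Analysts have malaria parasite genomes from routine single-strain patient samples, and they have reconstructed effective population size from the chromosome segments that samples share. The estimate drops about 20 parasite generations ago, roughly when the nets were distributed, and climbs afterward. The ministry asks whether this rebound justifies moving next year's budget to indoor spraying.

Shared segments of one age can distort a fitted history at a quite different age. Those inherited from an ancestor under 1.5 generations back can contribute to an IBDNe dip near generation 20, however accurately they are detected. The apparent rebound may therefore say little about the nets.

Before advising the ministry, simulate a smooth history with matching sample size, recombination rate and marker density. Use the saved genealogies to delete those very young segments, along with calls overlapping them in the same pair, and compare the fits. Deletion can flatten much of the dip, but laboratories report mixed results, so this local check matters.

Patient samples do not reveal segment ages. As an unvalidated substitute, express pairwise sharing as a fraction of map length and prune at several levels, reaching siblings at a quarter to a half. Calibrate by simulation, because heavy pruning can inflate recent sizes. Retain hmmIBD's calls down to 2 cM, as a longer cutoff keeps siblings' segments and weakens older estimates.

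Any budget change should rest on independent evidence, such as case counts and prevalence surveys.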